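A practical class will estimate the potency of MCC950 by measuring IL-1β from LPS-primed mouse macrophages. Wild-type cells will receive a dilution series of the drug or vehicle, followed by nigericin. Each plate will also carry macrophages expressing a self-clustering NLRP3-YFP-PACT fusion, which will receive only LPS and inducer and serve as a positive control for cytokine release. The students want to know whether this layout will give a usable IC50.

**What is the standard way to inhibit NLRP3, and when does it fall short?**

MCC950 is standard, but fusions that cluster and signal without a trigger can resist it. Inhibiting those calls for a drug such as oridonin before induction.

**Does that affect this plate?**

It does not, because the fusion never receives MCC950. Only nigericin-stimulated wild-type cells do, and they are sensitive.

**How should the class proceed?**

They should keep the layout, calculate 100 × treated/vehicle for the wild-type wells, and fit the IC50 as usual.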